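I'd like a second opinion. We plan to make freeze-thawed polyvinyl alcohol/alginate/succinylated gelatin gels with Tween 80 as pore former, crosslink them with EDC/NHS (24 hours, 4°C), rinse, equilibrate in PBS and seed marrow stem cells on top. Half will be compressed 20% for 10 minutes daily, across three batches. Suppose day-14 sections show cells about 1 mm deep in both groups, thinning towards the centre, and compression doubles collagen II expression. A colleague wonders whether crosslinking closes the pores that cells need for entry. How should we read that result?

The pores in these gels form before the chemical crosslinking. Freezing concentrates the polymers between ice crystals, polyvinyl alcohol crystallites lock the walls in place, and Tween 80 helps create additional voids. EDC/NHS then joins carboxyl groups on alginate and succinylated gelatin to the remaining gelatin amines. These are zero-length bonds within the existing walls, so they mainly stiffen the structure and slow its dissolution. They can reduce swelling and narrow the pores somewhat, but they add no material that would fill them.

For your colleague's concern to matter, the connections would have to shrink enough to exclude cells, which are roughly 10 to 20 μm across. You would then see a surface layer with almost nothing beneath it. Cells seeded on top and found 1 mm down have travelled roughly 50 to 100 cell diameters, and they cannot readily digest their way through polyvinyl alcohol or alginate. Your sections would therefore be direct evidence that connected pores survived. Thinning towards the centre is ordinary for surface seeding, since cells start outside and oxygen and nutrients decline inwards.

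Crosslinking also cannot explain the difference between groups. Both receive the same treatment, and both show the same penetration, so the loaded cells are not simply occupying a more accessible scaffold.

I would read the result as showing that the crosslinked gels admit cells to about 1 mm and that daily 20% compression doubles collagen II expression relative to unloaded gels. Provided the increase is consistent across your three batches, that supports a chondrogenic response to loading, which may involve both cell deformation and the fluid movement that compression produces. Report the infiltration depth and the fold change with its batch-to-batch spread, and keep the crosslinking step as planned.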